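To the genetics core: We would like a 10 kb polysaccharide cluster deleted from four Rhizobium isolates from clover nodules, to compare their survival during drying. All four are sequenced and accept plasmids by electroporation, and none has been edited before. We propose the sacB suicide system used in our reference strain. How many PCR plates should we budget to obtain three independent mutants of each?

Any number we quoted would borrow a recombination rate from a different strain. That is risky when the incoming DNA must insert itself before being lost. If insertion never happens, a larger screen merely examines more failures, however stringent the final selection.

In the closely related Agrobacterium, suicide exchange can work in one strain and produce no crossovers in another. The reason is unknown, so for your isolates this is only a suspicion. Still, a flat allowance could be exhausted on one isolate and leave your comparison incomplete.

Please fund a pilot first. We would plate untransformed cells to choose markers, then seek first crossovers by junction PCR. Isolates with verified integrants can continue conventionally.

For the others, we would check that pVS1 replicates and that sacB confers sucrose sensitivity, then try a replicating donor. Its backbone would carry sacB and eforRed, with a suitable resistance gene and sfGFP in an FRT-flanked cassette between 1 kb arms. We would grow about eight transformants separately without antibiotics, and plate on a suitable minimal medium with the cassette antibiotic and 10% sucrose. Green colonies lacking red should include replacements, which we would confirm by PCR outside both arms before Flp excision, leaving one scar. Take your three mutants from separate cultures, and set the plate budget from each isolate's pilot yield.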